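A parasitologist with validated probes for two malaria species would naturally assume that the stained cells give their proportions. Yet one probe can miss parasites, possibly because its RNA target is folded, and the other species then looks dominant. A probe for both, on the next tissue section, exposes the shortfall. Any count reflects ease of detection as well as abundance.

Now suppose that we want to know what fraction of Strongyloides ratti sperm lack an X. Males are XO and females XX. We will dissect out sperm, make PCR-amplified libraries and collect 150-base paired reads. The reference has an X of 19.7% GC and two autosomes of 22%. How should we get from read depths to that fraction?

Here too we would infer that something is absent because we recover little of it, and whatever is harder to recover will seem scarce. Our poorly stained species is the X, and our probe is the library preparation, although the mechanism differs. Lost X fragments would be scored as sperm without an X.

In amplified libraries from this worm, even XX animals can give an X:autosome ratio near 0.68, probably because PCR disfavours the slightly AT-richer X. Even if every sperm carried an X, you could announce that a third lack one.

Laboratories disagree about this effect, so measure it yourselves. We have no universal probe, but we do have animals of known dosage. Prepare replicate female libraries, matching the sperm's DNA input, polymerase, cycle number, platform and mapping filters. Call their ratio b, and the sperm's ratio R. Because sperm are haploid, estimate the fraction without an X as 1 − R/b.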